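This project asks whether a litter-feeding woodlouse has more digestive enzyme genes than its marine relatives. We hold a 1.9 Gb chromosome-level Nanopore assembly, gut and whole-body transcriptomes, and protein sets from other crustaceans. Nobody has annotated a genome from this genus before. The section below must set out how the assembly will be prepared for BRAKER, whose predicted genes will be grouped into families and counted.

Long-read assemblies can retain satellite arrays over 100 kb long, and routine masking may leave most of them exposed. Library discovery looks for dispersed elements, while the tandem search inside RepeatMasker looks for short units. Exposed arrays would reach BRAKER as ordinary sequence and could yield spurious models. Preparation therefore has four stages.

**Interspersed repeats.** Build a RepeatModeler library with LTR discovery enabled, supplement it with curated Dfam families for the clade, and run RepeatMasker. Hardmask the interspersed hits in a scratch copy to keep them out of the next search.

**Tandem arrays.** This stage may change the mask substantially. Give each scratch scaffold to Tandem Repeats Finder as a parallel job, using `2 7 7 80 10 50 500 -d -h -l 10`. Try a maximum period of 2000 in place of 500 on one chromosome, and use it throughout if it covers appreciably more. Subtract one from each start coordinate to make BED intervals, then merge overlapping calls.

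**Input for prediction.** Take the union of the tandem and RepeatMasker intervals and apply it to the original assembly with `bedtools maskfasta -soft`. BRAKER receives this file. Record union length divided by assembly length as the repeat fraction, listing the added tandem bases separately.

**Checks before counting genes.** Verify that the new intervals mostly avoid transcript-supported coding exons, particularly those of digestive enzymes. Look for remaining periodicity in self dot plots of unmasked regions, and draw separate chromosome tracks for tandem and interspersed density. Tabulate unplaced scaffolds on their own, and check the taxonomy of long, nearly repeat-free ones before including them, since they may be bacterial. Compare repeat classes with HiTE and give ranges even if interspersed totals match, treating labels guessed for unknown families as provisional.

The benefit to prediction accuracy has not been established. We can assess it by predicting one chromosome under both masks and comparing transcript support.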